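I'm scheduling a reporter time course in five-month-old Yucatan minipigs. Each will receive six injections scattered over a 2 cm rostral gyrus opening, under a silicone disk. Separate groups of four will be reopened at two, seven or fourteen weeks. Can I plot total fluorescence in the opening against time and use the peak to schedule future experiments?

Best answer: Ask whether each time point draws on the same set of contributors. When the set changes along the horizontal axis, the curve absorbs that change. Lung-function equations pooled across ancestries probably have this problem, since the ancestry mix differs with age and appears to bend the predicted decline.

In your experiment, the later groups have had more time for skull growth and will show fewer sites. Their totals will be too low, so you could find an early peak and a decline even if expression were steady.

The loss is one-sided. In young Yucatans, remodeling bone overtakes the lateral cortex within 1–3.5 months, while the medial cortex stays accessible. Give every group the same front-to-back layout in the medial half, keeping off the sagittal sinus. Identify each site from a vessel map, and build the curve from positions represented at all three times. Never enter a missing site as zero until you have followed its vessels, extended the lateral rim and checked for fluorescence underneath.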